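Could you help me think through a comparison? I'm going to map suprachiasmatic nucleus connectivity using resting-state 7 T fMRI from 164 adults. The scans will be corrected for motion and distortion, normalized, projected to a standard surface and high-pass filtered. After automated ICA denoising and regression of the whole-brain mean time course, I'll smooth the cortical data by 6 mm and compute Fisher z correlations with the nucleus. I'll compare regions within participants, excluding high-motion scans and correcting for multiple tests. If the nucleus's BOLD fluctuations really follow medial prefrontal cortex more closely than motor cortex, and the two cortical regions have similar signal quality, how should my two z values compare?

Global signal regression is the step most able to alter this comparison, because it subtracts from each covariance a term proportional to both regions' coupling to the global signal. As a rough illustration, a small, noisy seed might correlate with that signal at 0.1, and the two cortical regions at 0.5 and 0.6. Regression would remove about 0.05 and 0.06 from their correlations before a modest rescaling. Both values could move noticeably, even below zero, but their difference would shift by only about 0.01. Reversal would require a very small true difference or much stronger global coupling in medial prefrontal cortex. The latter is unlikely, since motor cortex usually follows the global signal strongly.

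The nucleus is also only around a cubic millimetre or less, so its signal will be diluted by neighbouring tissue and fluid. Unrelated noise shrinks both correlations by the same factor, preserving their order given similar cortical signal quality. For example, true correlations of 0.3 and 0.1 might become 0.06 and 0.02. Neighbouring tissue could contribute its own connectivity, which limits anatomical attribution, but nothing given suggests a motor preference strong enough to reverse the stated relationship.

If individual paired differences have a standard deviation of roughly 0.1 to 0.15, then 164 participants give a standard error near 0.01, slightly more after exclusions. A difference of 0.04 would be detectable, while 0.01 probably would not. Nothing saturates at these values, and Fisher's transformation preserves order.

The medial prefrontal z should therefore be higher than the motor z on average, giving a positive within-participant difference. Both will probably be small, and the motor value may be near zero or negative, which after global regression would not imply inhibition. The paired difference is the quantity to report, and repeating it without global regression would show how much its size depends on that step.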